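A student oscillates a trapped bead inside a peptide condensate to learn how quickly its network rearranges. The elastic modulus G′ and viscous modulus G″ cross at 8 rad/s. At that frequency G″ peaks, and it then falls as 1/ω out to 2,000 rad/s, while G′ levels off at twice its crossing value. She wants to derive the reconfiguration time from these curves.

A network that sheds stress exponentially, with time τ and viscosity η, gives G′ = ητω²/[1 + (ωτ)²] and G″ = ηω/[1 + (ωτ)²]. Dividing yields G′/G″ = ωτ, so the curves cross at ω = 1/τ.

An additional fast mode with over roughly a quarter of the network's viscosity would pull the crossing toward its own rate, requiring a two-mode fit. It would also add a shoulder or rise to G″. Here G″ peaks at the crossing and simply decays, as one mode predicts. The usual inverse crossover therefore holds, and τ = 1/8 s = 125 ms.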